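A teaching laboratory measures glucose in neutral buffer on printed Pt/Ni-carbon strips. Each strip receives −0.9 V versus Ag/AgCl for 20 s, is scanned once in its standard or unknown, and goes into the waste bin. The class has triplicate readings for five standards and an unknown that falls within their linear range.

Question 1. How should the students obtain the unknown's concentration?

They should fit the standards and read the unknown's mean response from that line, keeping their procedure unchanged.

Question 2. When would this electrode material need cleaning?

It needs cleaning when reused, because successive glucose scans lose signal, probably as gluconate accumulates on oxidized nickel. A 60 s hold at about −0.2 V between scans limits that loss, which the −0.9 V pulse alone does not prevent.

Question 3. Would that hold improve these results?

No. Each strip is discarded after one scan, so its residue cannot affect any later reading.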